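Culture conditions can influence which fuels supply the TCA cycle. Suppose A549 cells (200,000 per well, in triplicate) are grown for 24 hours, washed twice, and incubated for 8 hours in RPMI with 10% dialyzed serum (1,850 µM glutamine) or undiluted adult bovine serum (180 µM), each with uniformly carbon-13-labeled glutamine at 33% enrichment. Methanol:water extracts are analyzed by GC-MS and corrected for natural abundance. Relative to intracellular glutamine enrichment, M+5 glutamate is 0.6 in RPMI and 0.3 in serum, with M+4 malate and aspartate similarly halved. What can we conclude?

Your comparison depends on whether eight hours is long enough for labeling to level off, since slower labeling in serum could resemble a smaller contribution. For glutamate to be at 0.3 on its way to 0.6, its labeling half-time would have to be about eight hours. As a rough estimate, these cells hold tens of femtomoles of glutamate each and consume tens of femtomoles of glutamine per hour, giving turnover on the order of an hour. Even a severalfold slowdown would leave a modest shortfall, well short of a halving. Malate and aspartate also show no additional lag behind glutamate.

You might also worry that the smaller glutamine supply in serum is more readily diluted by glutamine the cells make or release from protein. Normalizing to intracellular glutamine enrichment already accounts for that. Unlabeled glutamate entering from the medium could dilute the downstream pools, but RPMI contains glutamate too, and such uptake would be one of the alternative carbon sources your measurement is meant to register.

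You can conclude that glutamine supplies about half as large a share of glutamate and TCA cycle carbon in adult bovine serum as in RPMI. About 30% of glutamate comes directly from glutamine, compared with 60%, and malate and aspartate show that the difference carries into the cycle, with other sources supplying proportionally more. These fractions do not give absolute flux, identify the other fuels, or show that the lower glutamine concentration is responsible, because the media differ in many components.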